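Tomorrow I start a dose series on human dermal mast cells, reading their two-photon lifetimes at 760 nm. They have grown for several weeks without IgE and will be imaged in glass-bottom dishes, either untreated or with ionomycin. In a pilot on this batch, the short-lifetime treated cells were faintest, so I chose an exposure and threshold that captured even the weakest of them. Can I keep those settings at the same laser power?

Yes, you can keep them. Settings chosen in culture become unreliable when carried into living skin, where long-lifetime cells turn out to be the dim group by a factor approaching three. IgE sensitization can also produce a mild reversal. Your cells remain unsensitized and in dishes, so the resting, long-lifetime cells should be somewhat brighter, just as your pilot indicates. You have already provided for the faintest cells in the material you will measure. Hold power, exposure, binning and threshold constant, and compare lifetimes across doses as planned.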